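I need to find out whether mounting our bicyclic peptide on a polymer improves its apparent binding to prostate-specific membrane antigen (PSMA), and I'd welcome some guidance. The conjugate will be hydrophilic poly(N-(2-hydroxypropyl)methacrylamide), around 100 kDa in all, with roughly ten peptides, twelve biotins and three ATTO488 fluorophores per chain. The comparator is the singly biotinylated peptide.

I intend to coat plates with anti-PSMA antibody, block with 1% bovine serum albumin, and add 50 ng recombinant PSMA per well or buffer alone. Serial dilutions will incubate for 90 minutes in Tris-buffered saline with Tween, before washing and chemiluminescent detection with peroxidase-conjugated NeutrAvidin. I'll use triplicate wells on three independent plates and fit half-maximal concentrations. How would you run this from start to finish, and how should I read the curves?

The signal begins with captured PSMA, so the antibody must leave the peptide's site accessible. After coating, blocking, capture and washing, both ligands should go on each plate in threefold dilutions, roughly 1 pM to 100 nM for the conjugate and up to 10 µM for the peptide. Each concentration needs its PSMA-free well. The 90-minute incubation, washes, NeutrAvidin step and reading time should be identical.

Added ligand could first be used up. Fifty nanograms of PSMA is roughly 0.5 pmol, or 5 nM in 100 µl, although only part will be captured. If the conjugate's midpoint approaches the captured concentration, depletion will understate its advantage. A subnanomolar midpoint therefore merits a repeat with less PSMA.

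Ligand could also bind by the wrong route. The blanks reveal sticking to antibody, albumin or plastic, but not binding of the carrier or labels to PSMA itself. To mimic an improvement, that binding would need to be tight enough to survive detergent washes at nanomolar concentrations, which is unlikely for this hydrophilic polymer with few dyes. Competition with free, unbiotinylated peptide offers a simple confirmation.

Finally, retained ligand becomes light. Twelve biotins can recruit more peroxidase than one, so brightness cannot measure affinity. A constant gain changes the plateau without moving the midpoint, provided detection stays linear. The monovalent peptide may also be lost faster in washing, but better retention is part of the apparent binding being tested.

The design can therefore answer the question. Subtract matched blanks, fit each curve to its own plateau, and compare midpoints within each plate. The likeliest result is a conjugate curve shifted to lower concentrations. Report it both per chain and per peptide, since a shift well beyond tenfold per chain indicates a benefit exceeding peptide count alone. These values are apparent half-maximal concentrations reflecting avidity, and should not be reported as intrinsic dissociation constants.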